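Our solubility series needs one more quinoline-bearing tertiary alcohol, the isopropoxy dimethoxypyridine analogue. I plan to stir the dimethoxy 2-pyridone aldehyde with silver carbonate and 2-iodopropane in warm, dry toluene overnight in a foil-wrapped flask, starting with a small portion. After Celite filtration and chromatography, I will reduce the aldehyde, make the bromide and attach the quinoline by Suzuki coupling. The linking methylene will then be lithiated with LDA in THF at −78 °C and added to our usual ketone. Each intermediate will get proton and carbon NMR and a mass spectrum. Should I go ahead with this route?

The pyridone can alkylate on nitrogen or oxygen, and the two products have the same mass. Silver carbonate, toluene and a secondary iodide all favour oxygen, however, and my planned carbon spectrum will distinguish them, with an O-isopropyl methine near 68 to 70 ppm and an N-isopropyl one nearer 50. I am unlikely to carry the wrong isomer forward unnoticed.

Silver carbonate is also an oxidant, but converting an aldehyde to its acid generally needs water, so dry toluene makes that a small risk. Filtration and chromatography remove the silver before I make the more easily oxidized alcohol. As a base, it may turn some iodopropane into propene, which would cost reagent and show up as incomplete conversion in the small portion. The foil takes care of light sensitivity.

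Further on, acid generated during bromination could cleave the 2-isopropoxy group, but that seems unlikely under ordinary cold conditions, and the loss would be obvious by NMR and mass. The bromide could in principle alkylate another molecule's pyridine nitrogen, but the adjacent alkoxy substitution leaves that nitrogen hindered and weakly nucleophilic, which also limits binding to palladium.

I am least sure of the final yield. The alkoxy groups can direct ring lithiation, but the methylene between two heteroaryl rings should be the most acidic site, and the isopropyl ether should survive LDA at −78 °C. Ketone enolization and reversal of the addition are risks shared with the rest of the series, and I see little reason for this ether to make them much worse.

None of this justifies changing the route. I will go ahead as planned, starting with the small portion and bringing the rest through once its spectra show the O-isopropyl aldehyde.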